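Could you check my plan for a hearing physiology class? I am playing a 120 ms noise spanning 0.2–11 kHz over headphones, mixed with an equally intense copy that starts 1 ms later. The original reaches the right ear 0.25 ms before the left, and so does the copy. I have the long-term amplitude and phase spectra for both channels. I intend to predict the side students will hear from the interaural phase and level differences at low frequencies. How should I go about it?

Your spectra are enough for this stimulus, and the prediction is the right side.

Long-term spectra can mislead when a noise and its overlapping copy have opposite interaural time differences. Each ear then receives a different interference pattern. A low-frequency band may strongly favor the copy even though level differences alternate across the spectrum and listeners follow the original.

Your two sounds share the same interaural time difference. The copy therefore follows the original by 1 ms in each ear, and both ears have the gain 2|cos(πf × 0.001)|, with f in hertz. The entire left signal is simply the right signal delayed by 0.25 ms, so there is no directional conflict.

Go ahead by subtracting the two level spectra, which should give zero. Then divide the unwrapped interaural phase difference by 2πf between 200 and 1,400 Hz. Skip the notch around 500 Hz, where there is too little energy for a reliable phase. You should recover a right-ear lead of 0.25 ms throughout. The copy will color the timbre, but students should still hear the sound on the right. Check the headphone orientation before class.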